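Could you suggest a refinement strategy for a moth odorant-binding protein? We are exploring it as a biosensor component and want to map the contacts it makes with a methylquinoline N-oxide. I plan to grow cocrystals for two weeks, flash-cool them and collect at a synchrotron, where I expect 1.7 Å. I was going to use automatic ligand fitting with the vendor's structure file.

Your ligand's N-oxide oxygen needs attention before any automatic fitting. A quinoline N-oxide bound to *Bacillus anthracis* IMP dehydrogenase appears with that oxygen on a ring carbon. Your protein may behave differently, but check, because the software will enforce the vendor's connectivity even if it leaves an atom some 2.5 Å astray.

Refine the protein with the cavity empty of ligand and water, and calculate a difference map. Use the ring outline and methyl group to exclude a flipped pose. Oxygen density attached to nitrogen means that you keep the N-oxide, while a peak 1.2–1.4 Å from an adjacent carbon signals migration.

If you suspect the latter, run matching refinements of both isomers, restraining N–O near 1.30 Å in one and the quinolone C=O near 1.24 Å in the other. Choose by nearby difference peaks, oxygen B-factors and hydrogen-bond partners, since R-free will hardly notice. With an unclear map, retain the vendor's compound and say that the assignment is uncertain.

Otherwise, deposit and describe the isomer you see, stating both what you added and what you modeled.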